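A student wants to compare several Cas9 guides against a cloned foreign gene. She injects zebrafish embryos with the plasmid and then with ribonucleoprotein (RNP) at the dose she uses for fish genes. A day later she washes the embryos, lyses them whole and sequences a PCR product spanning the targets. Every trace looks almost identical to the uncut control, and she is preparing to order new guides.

**Do these traces show that the guides failed?**
No. Much injected plasmid probably remains cytoplasmic and unedited, swamping edited nuclear copies however well she washes.

**What should she change?**
Above all, she should extract DNA from nuclei. She should homogenize embryos ice-cold, spin, resuspend the pellet and spin it through 1 M sucrose twice (5,000 × g, 8 minutes, 4°C). She should also roughly double her RNP dose.

**How can she verify this?**
Because evidence is sparse, she should sequence both fractions using a proven guide and its cloned target. Nuclear plasmid should show more indels.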